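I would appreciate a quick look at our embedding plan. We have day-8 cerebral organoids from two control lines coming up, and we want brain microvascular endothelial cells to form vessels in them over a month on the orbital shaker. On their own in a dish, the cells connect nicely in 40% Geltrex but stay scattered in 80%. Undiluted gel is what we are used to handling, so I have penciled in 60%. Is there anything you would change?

I would raise it to 80%. Although 60% favors branching, those droplets break easily during collection and shaking. The scattered cells in your dish need not worry you, because the gel only has to carry them until it degrades and the expanding organoid meets them. They then form networks on the tissue and grow inward.

For each organoid, mix 20 µL of Geltrex on ice with 5 µL of cells at 10 million per mL. Set on dimpled Parafilm for 30 minutes at 37°C, then rinse into anti-adherence-treated plates. Feed one part endothelial medium to seven parts organoid medium with 50 ng/mL VEGF. Give three static days in expansion medium, then shake in the maturation mixture near 85 rpm, feeding every three to four days until day 40.

Evidence for the exact cutoff is thin, so also try 70% and 90% on both lines at the same final cell density. Score droplet survival and CD31 networks, and check ingrowth in sections. Choose a softer gel only if 80% vascularizes inadequately and the softer droplets last.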